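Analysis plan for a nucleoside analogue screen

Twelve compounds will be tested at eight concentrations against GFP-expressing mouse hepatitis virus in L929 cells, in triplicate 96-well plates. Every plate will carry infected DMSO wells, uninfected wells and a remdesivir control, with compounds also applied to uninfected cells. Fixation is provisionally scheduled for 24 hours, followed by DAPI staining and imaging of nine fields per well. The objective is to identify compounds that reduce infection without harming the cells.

Syncytia will be detected independently of GFP. This virus fuses cells, which rapidly lose fluorescence as they die, so by about 24 hours some syncytia persist only as attached clusters of nuclei. A GFP-gated score would classify these as uninfected, even where cell counts appear normal. The undercount is likely to be greatest in DMSO wells and could conceal active compounds.

1. A pilot time course of GFP, brightfield and Annexin V will set the final fixation time at or just before maximum GFP.
2. Nuclei will be segmented from DAPI with size limits that retain large aggregates. Uninfected wells will define the threshold for GFP-positive area.
3. Adjacent nuclei will be merged using SplitOrMergeObjects in CellProfiler, and clusters exceeding an area or nuclear-count cutoff will be classed as syncytia. Settings will be accepted only if they recover manually annotated syncytia, including GFP-negative ones, and yield almost none in density-matched uninfected wells.
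4. Nuclear count, GFP area and syncytium count will be reported separately per unit of imaged area. Cluster area will accompany them, since coalescence can lower counts.
5. The combined score will be the number of nuclei within a GFP region or a syncytium, each counted once, divided by all nuclei. DAPI-positive area will replace counts throughout if clustered nuclei are inseparable.
6. Inhibition for each infection measure will equal 100 × (DMSO − treated) / (DMSO − uninfected), using within-plate control means.

A hit must reduce GFP area and syncytia while maintaining cell number, and remdesivir must show that pattern. Wells with low GFP will be flagged for advanced infection or quenching if syncytia are abundant, and for toxicity or detachment if nuclei are scarce. Isolated green cells without syncytia will suggest failure to spread. Treated, uninfected wells will be examined for compound-induced clumping.

The magnitude of the undercount is unknown, and the combined score requires local validation. Mask overlays will therefore be reviewed, and the GFP-negative share of syncytia reported for every condition. Detached cells will remain unmeasured.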